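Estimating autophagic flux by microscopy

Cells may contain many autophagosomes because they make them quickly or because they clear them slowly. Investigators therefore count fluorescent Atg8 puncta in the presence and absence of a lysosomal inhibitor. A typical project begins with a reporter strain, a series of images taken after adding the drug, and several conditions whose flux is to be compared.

It is customary to choose an exposure that gives abundant puncta in healthy-looking wild-type cells. Yet inhibitors can also drive the reporter into aggregates or onto other membranes, exaggerating flux. Neither viability, lysosomal neutralization nor linear accumulation excludes this.

Instead, include a matched autophagy-null strain bearing the same reporter in the pilot. Follow both strains under every condition, and define the response as mean puncta per cell with inhibitor minus the mean with vehicle.

Treatment is long enough when lysosomes are demonstrably impaired and the wild type responds reproducibly. It is too long when the null begins to respond, counts saturate or cells deteriorate. Adopt a common time between these boundaries, even at the cost of incomplete inhibition. The interval can be narrow and borrowed timings may not transfer, so test the selected time directly. The confidence interval for the null's response should exclude effects that would alter the conclusion. Where no time qualifies, change the dose or inhibitor.

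The procedure yields relative flux and requires a mutant without substantial residual autophagy. It cannot detect genuine autophagy triggered by the inhibitor.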